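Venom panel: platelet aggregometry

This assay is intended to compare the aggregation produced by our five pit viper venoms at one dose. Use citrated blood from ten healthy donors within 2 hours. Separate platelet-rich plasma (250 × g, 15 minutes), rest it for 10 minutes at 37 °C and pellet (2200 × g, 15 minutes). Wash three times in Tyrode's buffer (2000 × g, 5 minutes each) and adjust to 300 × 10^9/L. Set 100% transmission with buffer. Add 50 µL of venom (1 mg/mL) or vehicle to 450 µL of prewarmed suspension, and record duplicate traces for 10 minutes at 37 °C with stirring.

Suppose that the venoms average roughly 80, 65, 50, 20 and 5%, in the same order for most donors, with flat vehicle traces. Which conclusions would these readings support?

Light transmission rises as suspended platelets gather into clumps. Washing removes nearly all the plasma, so the traces mainly reflect venom acting on platelets themselves, with little contribution from plasma clotting. Each venom is tested at a final concentration of 100 µg/mL.

Repeated hard spins can activate platelets or blunt their responses, which would matter if the suspensions clumped unaided or failed to respond. Here the vehicle traces are flat, the strongest venom reaches about 80%, and all five are tested on each donor's preparation. Handling is therefore an unlikely explanation for the spread.

The readings support a reproducible ranking of aggregation in washed platelets at this dose. The first venom gives a strong response, the second and third give substantial responses, the fourth is weak, and the fifth does little or nothing. Report each mean with its spread, averaging duplicates and comparing venoms within the ten donors. The ranking applies to these conditions, since relative potency requires dose-response curves and responses in plasma may differ.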